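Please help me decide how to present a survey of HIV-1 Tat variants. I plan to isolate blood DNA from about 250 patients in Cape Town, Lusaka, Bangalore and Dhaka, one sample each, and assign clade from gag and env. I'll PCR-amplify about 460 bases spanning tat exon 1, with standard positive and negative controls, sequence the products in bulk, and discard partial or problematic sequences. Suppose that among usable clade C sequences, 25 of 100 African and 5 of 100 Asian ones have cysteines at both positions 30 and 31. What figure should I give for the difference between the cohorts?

Let's start with what bulk sequencing relies on. It works best on a uniform template, such as a plasmid, whereas we have a mixture of proviruses from each patient, some of them defective. We will read the dominant sequence and miss variants below roughly 20%. That is adequate here, because we are comparing patients' predominant motifs, and the usual clade C serine at position 31 is largely an inherited feature of the lineage. APOBEC editing is unlikely to create the contrast, since its G-to-A changes do not interconvert cysteine and serine codons.

We also rely on each product coming from its own patient. Proviral DNA is scarce, so carryover could make us count one virus repeatedly. To explain the gap, though, it would have to supply about 20 of the 25 African positives while leaving the negative controls clean. Across 460 variable bases, that would show up as a conspicuous cluster of identical or nearly identical sequences. We can check this in the alignment, but contamination on that scale is unlikely.

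Finally, we need the usable sequences to represent the patients, and mixtures with insertions or deletions can give unreadable traces. About 50 samples are left out, including any from other clades. Even if all were Asian clade C, more than half would need both cysteines to erase the gap, against 5% among those we read. We have no reason to expect failure to track these two codons so strongly.

So we should report a difference of 20 percentage points, 25% in the African cohort versus 5% in the Asian cohort, with a 95% confidence interval of roughly 10 to 30 points. The fivefold ratio can go alongside, although it is less precise because it rests on five Asian cases. We should label this as the frequency of the C30C31 motif among usable clade C consensus sequences from these sites, and give the counts and exclusions for each city.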